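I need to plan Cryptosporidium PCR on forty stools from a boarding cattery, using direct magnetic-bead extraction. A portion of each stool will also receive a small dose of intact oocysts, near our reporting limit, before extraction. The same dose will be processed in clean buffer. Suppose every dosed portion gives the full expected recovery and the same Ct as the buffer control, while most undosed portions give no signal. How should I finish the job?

My concern with cat feces would normally be a false negative. On the Maelstrom 4800, direct extracts can delay Cryptosporidium amplification by some six cycles. When a DNA spike runs more than three cycles behind water, it is worth piloting a chloroform:methanol wash on paired aliquots, which typically gains back three or four.

Here, though, intact oocysts go into the stool itself, at a low dose, and come through fully and on time. They have to be broken open, their DNA has to bind and elute, and it has to amplify alongside whatever else that stool contributes. Poor recovery or meaningful inhibition would show up as a late or missing signal. On these supposed readings I have neither, so direct extraction is the right method and the wash has no delay to fix.

My steps will be as follows.

1. I will weigh matching portions of each stool and add the oocysts to one, handling the undosed portions first to avoid carryover.
2. I will extract both directly with the usual program, along with the dosed buffer and an extraction blank.
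3. I will run them with the same template volume and PCR mix, including a positive control and a no-template control.
4. I will confirm that the blanks are flat and that recovery matches the dose. For each stool with no signal of its own, I will subtract the buffer Ct from the dosed Ct and confirm that the difference is essentially zero.
5. I will call each cat from its undosed portion. A clear curve means detected, and no curve with an on-time dosed partner means not detected at our reporting limit.

These controls already cover the whole path from stool to signal, for every specimen I am reporting. I will go ahead with direct extraction and send the cattery its results.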